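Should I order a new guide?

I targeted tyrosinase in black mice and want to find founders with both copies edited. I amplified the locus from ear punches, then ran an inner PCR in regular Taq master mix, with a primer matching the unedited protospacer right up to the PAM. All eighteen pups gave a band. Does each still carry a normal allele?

Not necessarily, so keep the guide for now. Regular mix typically has 1.5 mM MgCl₂, where your primer can amplify one-base indels and even three-base deletions.

Get wild-type DNA and a few sequenced mutant templates, including a one-base indel. Plasmids will do. Then try two things side by side, because hotter annealing is enough in some labs and not in others.

First, run an annealing gradient in your current mix, including Tm +4 °C, for 16–30 cycles. Second, use magnesium-free buffer with 200 µM dNTPs and titrate MgCl₂ from 0.75 to 1.5 mM, taking 0.05 mM steps at the low end. Anneal near or above Tm for 40–45 cycles. Expect a narrow window around 0.8–1.0 mM, just above where wild type fails.

Use whichever condition amplifies wild type three times running while mutants stay blank. Check sensitivity by dilution too, since mosaics with only about 1% wild type can remain positive. Retest the pups beside wild-type controls, and sequence those with an outer product but no selective band.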